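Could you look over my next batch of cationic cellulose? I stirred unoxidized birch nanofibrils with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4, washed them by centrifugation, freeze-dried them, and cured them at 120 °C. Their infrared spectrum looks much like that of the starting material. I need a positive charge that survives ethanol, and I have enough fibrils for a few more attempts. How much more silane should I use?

Blaming the dose would probably cost you another batch. At pH 4 this silane condenses slowly, which likely lets even a large excess wash away before curing. Change the pH first.

1. For each gram of dry cellulose, stir 33 g of 3 wt% suspension with 133 mL methanol for 30 minutes.
2. Separately, add 83 mL of 42 wt% methanolic silane to 333 mL water, adjust to pH 8 with dilute sodium hydroxide, and stir for two hours.
3. Combine them, restore pH 8 if necessary, and stir for 24 hours at room temperature.
4. Centrifuge, wash thoroughly with water, freeze-dry, and cure, starting with one hour at 110 °C.

Wash a portion with ethanol and compare it with untreated fibrils. Look for a zeta potential that has turned positive and infrared bands near 2850 and 1467 cm⁻¹. These show retention but cannot prove covalent grafting. Inspect the redispersed product by electron microscopy too, because pH 8 also produces particles around 10 µm, presumably self-condensed silane.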